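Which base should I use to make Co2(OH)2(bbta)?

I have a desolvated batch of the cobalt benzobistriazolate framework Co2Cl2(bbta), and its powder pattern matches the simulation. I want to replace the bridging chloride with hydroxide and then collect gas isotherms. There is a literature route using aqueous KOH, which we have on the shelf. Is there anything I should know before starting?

Use plenty of aqueous ammonia. KOH can leave significant Co(OH)2 mixed with your product, probably because concentrated hydroxide pulls cobalt off the linker. That dead weight lowers every uptake you report per gram. A 1 M ammonia solution holds only about 4 mM hydroxide, yet makes more as the exchange uses it.

Soak the powder in 1 M ammonia, at 1 mL per mg, for 24 hours at room temperature. Filter and repeat with fresh solution until you have done three soaks. Follow with three days in water, changed daily, or longer if the liquid stays basic. Filter, rinse with methanol, activate under vacuum at 160 °C for 12 hours, and keep the solid under nitrogen.

The evidence against KOH is thin and experience varies between labs, so test your batch. Chlorine analysis tells you only whether chloride has left. For purity, get CHN analysis and look for Co(OH)2 reflections near 19°, 32.5° and 38° 2θ with Cu Kα radiation, remembering that diffraction misses amorphous material.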